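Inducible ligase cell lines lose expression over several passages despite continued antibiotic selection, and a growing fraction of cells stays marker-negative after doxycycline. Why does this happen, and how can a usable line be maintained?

The likeliest cause is epigenetic silencing of the inducible promoter. Resistance is usually driven by a separate promoter, so silenced cells survive selection. If leaky ligase expression slows growth, those cells also gradually take over. Loss of transactivator expression or deletion of the cassette is less likely.

First, induce early and late passages side by side with fresh doxycycline at 0.1 to 1 µg/mL for 24 to 48 hours. Recovery after overnight treatment with 1 to 2 mM sodium butyrate supports silencing, although failure does not exclude it. If nothing returns, blot for the transactivator and check the cassette by genomic PCR. Better stability in a catalytically inactive ligase line points to toxicity.

For maintenance, return to the earliest stock, induce briefly, sort marker-positive cells and expand them without doxycycline in tetracycline-free serum. Freeze plenty of vials, keep selection on for both components, and replace cultures after about five to eight passages. Induce only the cells needed for each experiment, and gate on the marker so that nonresponders do not dilute the effect.

If the line still declines too quickly, screen a dozen clones for low background and stable induction, or rebuild using an insulated piggyBac vector or one with a ubiquitous chromatin opening element. For short experiments, freshly transduced pools are often easier.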